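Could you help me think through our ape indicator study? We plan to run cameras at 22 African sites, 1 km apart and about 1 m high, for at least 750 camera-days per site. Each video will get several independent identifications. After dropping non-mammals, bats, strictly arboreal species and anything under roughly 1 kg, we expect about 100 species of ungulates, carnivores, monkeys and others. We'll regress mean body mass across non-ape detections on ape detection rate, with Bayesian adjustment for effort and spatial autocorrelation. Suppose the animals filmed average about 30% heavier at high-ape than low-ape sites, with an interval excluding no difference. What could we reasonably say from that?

If this result misled you despite agreed identifications and a well-behaved model, the cause would probably lie in which animals reached the cameras, since neither check sees that.

One candidate is the species cut-off, which retains some monkeys that ground cameras detect poorly. To create a 30% difference, light animals making up roughly a quarter of detections would have to go unfilmed specifically at high-ape sites. You have already removed strictly arboreal species, and ground-active mammals should supply most records, so that seems unlikely. Cameras also detect large animals more readily, but a common protocol makes that bias broadly similar across sites. Nothing you describe suggests that placement differs with ape abundance.

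The other candidate is reading a change in one species as a change throughout the community. As a rough illustration, if the mean detection weighs 50 kg, an extra half percentage point of elephant records raises it by 30%. That could readily happen. The difference would still be real, but species contributions, or a refit without elephants, would tell you how broadly to describe it.

You could reasonably say that, across these sites, higher ape detection rates go with roughly 30% greater mean mass among filmed, ground-active, non-ape mammals, quoting your interval. Excluding apes means their own bulk cannot produce the relationship. This supports apes as an indicator of that feature of the community, perhaps through shared responses to hunting or habitat. It does not by itself establish causation, greater total biomass or higher diversity.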